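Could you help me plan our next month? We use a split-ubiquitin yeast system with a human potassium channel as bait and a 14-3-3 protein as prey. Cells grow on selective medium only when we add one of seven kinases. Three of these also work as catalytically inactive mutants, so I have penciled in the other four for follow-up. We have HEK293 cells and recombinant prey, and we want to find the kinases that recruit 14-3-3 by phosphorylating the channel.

Plan for all seven. Because 14-3-3 binds many kinases, a kinase could hold it beside the channel and also phosphorylate the channel. If that bridge alone reassembles enough ubiquitin for growth, losing catalysis will be invisible. Label those three "phosphorylation undetermined".

First repeat the plates with inactive-kinase and empty-prey controls, dropping irreproducible or prey-independent hits. Check both kinase forms for prey binding by co-immunoprecipitation, but keep the binders.

Spend most of the month in HEK293 cells. Express the channel with active kinase, inactive kinase or empty vector, confirming comparable expression. Immunoprecipitate it and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, capture the channel on immobilized 14-3-3 and calculate bound over input. Advance any kinase whose active form raises both ratios above both controls by more than replicate variation, however its mutant grew.

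Evidence for this masking is sparse and comes from conventional two-hybrid work, so let your own comparison decide. Claiming direct phosphorylation will take purified proteins.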